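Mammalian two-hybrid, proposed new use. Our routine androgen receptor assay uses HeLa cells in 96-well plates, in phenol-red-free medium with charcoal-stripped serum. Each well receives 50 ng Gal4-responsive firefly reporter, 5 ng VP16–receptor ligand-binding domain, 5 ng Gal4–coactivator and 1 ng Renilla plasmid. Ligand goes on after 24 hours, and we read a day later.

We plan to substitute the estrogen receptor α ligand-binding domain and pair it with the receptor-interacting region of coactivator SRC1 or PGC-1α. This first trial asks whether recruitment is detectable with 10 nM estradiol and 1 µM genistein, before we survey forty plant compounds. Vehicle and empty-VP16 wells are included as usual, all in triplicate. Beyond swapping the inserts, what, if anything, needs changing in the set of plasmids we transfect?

The signal begins with ligand reaching the receptor fusion. Stripped serum and phenol-red-free medium already limit background estrogens, and HeLa cells have essentially no endogenous ERα to compete for ligand or coactivator. Some ligand may be metabolized, but 10 nM estradiol is well above its dissociation constant, and 1 µM genistein should give substantial occupancy.

The occupied domain must then form a coactivator-binding surface. ERα's ligand-binding domain homodimerizes and binds LXXLL motifs without a partner receptor, so no additional expression plasmid is needed. Endogenous coactivators will compete for it, as they do in the androgen assay, but any receptor they capture lacks a DNA-binding domain and cannot activate the reporter independently.

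At the promoter, however, the Gal4 fusion can generate signal without any receptor. The central receptor-interacting region of SRC1 is separable from its main activation domains. In PGC-1α, the principal LXXLL motif, at roughly residues 140 to 150, adjoins a strong N-terminal activation domain. A fragment including the whole N terminus could raise the baseline enough to obscure recruitment. The boundaries are not stated, so this is a risk in choosing the insert. The empty-VP16 wells would reveal it, and SRC1 would still provide an independent test of detection.

Finally, genistein could alter light output by acting on luciferase or on the cells. Its broad kinase inhibition and toxicity generally require higher concentrations, while the empty-VP16 and Renilla readings provide checks on receptor-independent effects. Neither concern calls for another plasmid.

The trial should go ahead with the same four-plasmid set and amounts, changing only the inserts. The one precaution is to choose a PGC-1α fragment that retains the LXXLL motif while omitting the acidic activation region upstream.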